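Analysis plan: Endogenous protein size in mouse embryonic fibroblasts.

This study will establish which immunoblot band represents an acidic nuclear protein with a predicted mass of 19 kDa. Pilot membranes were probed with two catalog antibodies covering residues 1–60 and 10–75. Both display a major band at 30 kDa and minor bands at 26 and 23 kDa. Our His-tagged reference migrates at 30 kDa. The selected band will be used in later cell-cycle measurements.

We will evaluate all three bands separately. Brightness, supplier agreement and alignment with the tagged reference will not decide the assignment, because overlapping immunogens can produce a shared off-target and tags can slow proteins disproportionately. A minor, lower band could therefore be genuine.

To be accepted, a band must also react with a C-terminal antibody, migrate with untagged protein expressed in fibroblasts, and decline with every antibody in verified knockout or knockdown lysate against equally loaded parental lysate. Bands that persist despite effective depletion will be labeled probably nonspecific. If none qualifies, identity will remain unassigned.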